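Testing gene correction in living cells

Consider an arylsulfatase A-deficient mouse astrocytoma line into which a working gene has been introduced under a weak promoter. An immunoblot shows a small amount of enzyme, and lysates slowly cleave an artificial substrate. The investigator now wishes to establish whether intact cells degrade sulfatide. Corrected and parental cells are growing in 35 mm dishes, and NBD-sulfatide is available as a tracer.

When enzyme is scarce, detection depends on generous loading and on sampling the right compartment. Albumin, the customary sphingolipid carrier, delivers sulfatide poorly. The transfection reagent FuGENE HD raises uptake about three- to fourfold, probably because it packages the anionic lipid into positively charged complexes, much as it does DNA. Support for this figure is limited, so check uptake per milligram of protein and viability against albumin first.

For one subconfluent dish, 5 nmol of dried tracer is dissolved in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD, and added to medium lacking phenol red. After 6 hours at 37 °C, the cells are washed and given fresh medium for 18 hours.

This chase medium is the essential sample. Cells export most of the labeled products, so a cell extract can make successful correction look like failure. Medium lipids are collected on C18, resolved by thin-layer chromatography beside standards, and scanned for fluorescence. Corrected cells should release products, with galactosylceramide indicating desulfation, while parental cells should release almost none.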